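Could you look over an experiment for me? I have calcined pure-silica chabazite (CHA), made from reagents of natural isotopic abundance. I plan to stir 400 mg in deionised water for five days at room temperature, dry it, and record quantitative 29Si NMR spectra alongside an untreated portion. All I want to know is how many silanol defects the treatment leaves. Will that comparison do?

Quantitative 29Si NMR counts silanol-bearing silicon whichever oxygen isotope is attached. That becomes a blind spot with oxygen-labelled CHA, which loses label to ordinary room-temperature water and needs its enrichment remeasured after wetting. Your powder is unlabelled and you only want defects, so the exchange does not affect your answer.

Dry both portions identically, use direct excitation with full relaxation between scans, and divide the silanol-bearing silicon area by the total silicon area. Expect stirring to raise that fraction. Go ahead as planned and report the difference between the portions.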